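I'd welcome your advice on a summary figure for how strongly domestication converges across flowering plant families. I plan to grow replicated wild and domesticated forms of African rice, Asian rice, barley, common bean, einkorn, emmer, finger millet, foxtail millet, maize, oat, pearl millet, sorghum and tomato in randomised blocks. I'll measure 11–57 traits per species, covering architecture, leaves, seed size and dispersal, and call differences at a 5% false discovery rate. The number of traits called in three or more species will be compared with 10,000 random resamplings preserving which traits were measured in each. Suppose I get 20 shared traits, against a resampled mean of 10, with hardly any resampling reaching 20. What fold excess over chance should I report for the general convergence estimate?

The arithmetic gives 20 divided by 10, a twofold excess, and the resampling would show that this much overlap is unlikely if each species' changes fell independently among its measured traits. What that ratio represents depends on which species supply the overlap.

Eleven of the thirteen crops are grasses. Only common bean and tomato come from other families. Of the 78 possible species pairs, 55 are grass with grass, and of the 286 possible trios, 165 are entirely grasses and just 11 span three families. Some members are especially close, including the two rices and the two wheats. A trait can therefore meet the three-species threshold without changing in any other family, and no trait can meet it without a grass.

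This imbalance would matter little if relatives responded to domestication no more similarly than distant species. However, these cereals share a body plan and were selected for grain harvest, so parallel changes in tillering, shattering and grain size are expected. The entire excess is only ten traits, which such changes and their correlated measurements could plausibly supply. Preserving which traits were measured corrects for unequal coverage, but leaves this shared biology untouched. The grass parallels may be real, independent responses to domestication while saying little about other families.

No general fold excess across flowering plant families should be reported from this design. The supportable figure is a twofold excess in a panel of thirteen crops, eleven of them grasses, and it probably mainly reflects convergence among cereals. Repeat the analysis within grasses, then separately report which comparable traits change in the same direction in grasses, bean and tomato, counting each family once and resampling accordingly. That comparison will be exploratory, since two families rest on one species each. A general estimate requires replacing some cereals with several independent domesticates from each of several other families.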